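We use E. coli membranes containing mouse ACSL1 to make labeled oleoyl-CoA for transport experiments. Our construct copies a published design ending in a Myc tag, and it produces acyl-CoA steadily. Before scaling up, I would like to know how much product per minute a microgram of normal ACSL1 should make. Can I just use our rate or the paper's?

Borrowing a published construct and its rate is standard practice, but it also copies any defect. Short C-terminal tags can leave human ACSL6 working at only about a tenth of its N-terminally tagged rate, and mouse ACSL1 may suffer too.

Reclone full-length ACSL1 with an N-terminal His tag and nothing after its final residue. Not every lab sees a penalty, so compare separate preparations of both designs and untagged enzyme. Calculate (rate − empty-vector rate) / ACSL1 amount, using one ACSL1 antibody throughout, and take the untagged result as normal.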